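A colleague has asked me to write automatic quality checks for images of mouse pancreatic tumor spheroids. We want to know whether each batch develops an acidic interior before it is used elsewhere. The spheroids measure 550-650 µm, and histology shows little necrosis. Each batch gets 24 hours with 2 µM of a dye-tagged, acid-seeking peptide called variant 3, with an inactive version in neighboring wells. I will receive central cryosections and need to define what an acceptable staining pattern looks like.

My first thought was to require a bright edge and flag bright centers as artifacts, since a membrane-binding molecule should struggle to get inside. That rule could discard exactly the batches we want. This reagent is a pHLIP, and a whole day gives it time to build up in acidic tissue, probably because whatever inserts is held there.

So my template needs three zones. I expect middling fluorescence in the first 50 µm, a low band from there to roughly 100 µm, and much greater intensity centrally. I will subtract background and measure concentric 20 µm bands, because a simple inner-versus-outer split would hide the low band.

A batch will pass when active peptide rises inward of that band and the inactive K-pHLIP does not. Edge staining shared by both suggests adsorption. If both light up the center, I will inspect for necrosis.

I am borrowing this template from a single colorectal model, so I will review our pancreatic profiles by eye before fixing boundaries. The script will report no pH values without separate calibration.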